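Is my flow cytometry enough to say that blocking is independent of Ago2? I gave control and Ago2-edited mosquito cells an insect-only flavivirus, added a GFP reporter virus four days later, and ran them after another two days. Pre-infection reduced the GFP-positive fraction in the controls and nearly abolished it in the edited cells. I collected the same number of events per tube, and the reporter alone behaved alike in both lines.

Not yet. Cells lacking RNAi can be badly harmed by a virus that normal cells tolerate, and failing cells support a reporter virus poorly. Your edited line could have lost the normal block and still be GFP-negative because it is sick. Equal event counts say nothing about health, and your reporter-only tubes lack the virus that would cause the harm. Even a live/dead gate admits injured cells with intact membranes.

Give each line the first virus alone and follow it for all six days. Inspect the wells and run MTT, calculating 100 × infected signal / mock signal for each line. Show this beside log10(reporter-only positive fraction / pre-infected positive fraction).

If both lines stay comparably healthy, retained blocking supports your claim. If the edited line fares worse, report probable cytopathic effects and leave Ago2's role open. Meanwhile, rely on the control line and name damage as the leading untested explanation. Evidence for this comes from very few viruses, so your own viability plate is the test that counts.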